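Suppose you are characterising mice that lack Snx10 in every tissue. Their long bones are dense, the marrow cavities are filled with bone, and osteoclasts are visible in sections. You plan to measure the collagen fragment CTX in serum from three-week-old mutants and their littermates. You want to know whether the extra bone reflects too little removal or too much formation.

**1. How does a CTX value arise, and what should you expect here?**

Collagen breakdown throughout the skeleton releases fragments into blood, so CTX is a pooled signal. In these mice it can reach about 2.5 times normal although their osteoclasts barely resorb mineral in culture. Taken at face value, it would wrongly point you towards excess formation.

**2. Would dividing by the osteoclast marker TRAcP 5b correct it?**

You cannot count on that. Experience with cultured cells is that silencing Snx10 lowers TRAP secretion along with resorption, so the ratio might mislead too.

**3. What should decide the matter?**

Measure resorption directly. Take about six mutants and six wild-type littermates, record their CTX, and collect spleen precursors from both groups, since the mutants have little marrow. Differentiate equal numbers on bone slices and compare pit volume per osteoclast, repeating the experiment if wild-type cells hardly dig. If mutant osteoclasts form but excavate poorly, classify them as defective, whatever the serum shows.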